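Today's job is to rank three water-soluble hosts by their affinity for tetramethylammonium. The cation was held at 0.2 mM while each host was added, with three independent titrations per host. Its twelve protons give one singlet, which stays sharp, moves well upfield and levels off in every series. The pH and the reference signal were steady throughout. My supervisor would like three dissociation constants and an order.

Before fitting, I should ask whether my choice of peak could affect the order. That happens when a molecule has several distinct proton signals that give different apparent constants, often because some shift very little or almost linearly. In that case I would compare their separate fits before sharing one Kd among them.

Here, all twelve protons are equivalent, and I am following that same singlet with every host. There is no choice of probe to make, nothing to pool and no proton to leave out. An ordinary fit of each curve is the right analysis.

I'll use δ = δ₀ + Δδmax·[S − √(S² − 4PL)]/(2P), where P is 0.2 mM, L is the total host concentration and S = P + L + Kd. This form holds even if Kd is close to the cation concentration. Since the curves level off, I can estimate the limiting shift as well as Kd. I'll inspect the residuals, calculate confidence intervals from the replicates and list the hosts from lowest Kd to highest, marking any pair too close to distinguish.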